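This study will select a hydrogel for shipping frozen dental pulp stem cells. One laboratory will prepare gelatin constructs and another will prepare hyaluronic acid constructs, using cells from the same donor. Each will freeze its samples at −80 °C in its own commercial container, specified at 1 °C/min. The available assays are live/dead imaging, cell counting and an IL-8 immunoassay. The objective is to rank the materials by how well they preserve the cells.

Ranking will begin only after cooling has been matched, since a severalfold difference between containers could masquerade as a material effect. Each site will log four normally loaded runs with a probe in freezing medium. Rate will equal 30 °C divided by the minutes spent between −10 and −40 °C. Setups far from 1 °C/min will be adjusted and remeasured.

Materials will then be ranked on death, total cell gain and IL-8 output through 96 hours, relative to unfrozen batchmates. Viability at 24 hours will be secondary, because it can remain high in damaged cultures.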